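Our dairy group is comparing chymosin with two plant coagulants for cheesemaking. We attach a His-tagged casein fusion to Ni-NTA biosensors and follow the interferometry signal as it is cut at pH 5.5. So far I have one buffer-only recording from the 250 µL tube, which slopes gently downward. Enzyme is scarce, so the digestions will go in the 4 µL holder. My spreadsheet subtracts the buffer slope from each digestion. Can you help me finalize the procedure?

Take that tube slope out of your spreadsheet, because it does not apply to drops. It reflects acid-weakened tags letting go of the sensor. In 4 µL, net leaching essentially ceases, so the subtraction would understate every coagulant and could give a weak one a negative rate. Rebinding in the small volume is the likely reason, though it is unproven.

For each sample, record 30 seconds of tube baseline, load to saturation from a drop, and clear excess casein fusion with 60 seconds in a tube. Then add a 30-second wash in a new 4 µL drop, where the trace should settle and run horizontally. Swap this for 4 µL of coagulant diluted in identical buffer. Keep shaking at 2200 rpm and match loading between sensors.

Activity is the negative slope over the straight portion, around 2 to 10 seconds, less the corresponding blank rate. Record that blank in a drop too. It should be close to zero, but few buffers have been tried, so verify yours for the full reading time. Some signal will remain after digestion because the tagged stub stays attached.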